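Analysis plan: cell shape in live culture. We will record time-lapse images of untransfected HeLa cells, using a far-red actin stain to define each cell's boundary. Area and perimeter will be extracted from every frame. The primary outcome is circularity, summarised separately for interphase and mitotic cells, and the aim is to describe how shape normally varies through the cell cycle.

A quick run with SiR-actin could report stain-induced deformation as normal shape. This probe stabilises filaments, and even 100 nM for six hours can give HeLa cells blebs and aggregates. With verapamil, blebbing can begin within an hour. We will therefore use the weaker-binding SiR-XActin, which labels evenly with less disturbance. We will add 0.5–1 µM about two hours before imaging, omit verapamil and leave the probe unwashed. Because the evidence comes from its developers, we will first compare stained and solvent-only cells in transmitted light over the full exposure.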